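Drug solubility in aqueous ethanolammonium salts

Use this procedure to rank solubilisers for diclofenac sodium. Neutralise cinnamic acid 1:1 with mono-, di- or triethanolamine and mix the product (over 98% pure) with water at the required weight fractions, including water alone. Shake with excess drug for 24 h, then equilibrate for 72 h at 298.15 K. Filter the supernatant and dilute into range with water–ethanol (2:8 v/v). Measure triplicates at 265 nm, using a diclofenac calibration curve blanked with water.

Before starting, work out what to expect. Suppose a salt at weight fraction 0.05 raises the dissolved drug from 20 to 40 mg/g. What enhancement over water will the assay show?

Cinnamate absorbs strongly near 270 nm, and at 265 nm its molar absorptivity is roughly twice that of diclofenac. It passes through the filter, and a water blank does not subtract it.

At weight fraction 0.05, the salts supply about 0.17–0.24 mmol/g of cinnamate, compared with 0.13 mmol/g of drug at 40 mg/g. The salt alone will therefore read as roughly 110–150 mg/g of diclofenac sodium. Dilution lowers both signals equally and leaves their ratio unchanged.

Expect an apparent solubility of roughly 150–190 mg/g, or a seven- to tenfold enhancement, when the true enhancement is twofold. The ranking is also biased, because the lightest salt, monoethanolammonium cinnamate, supplies the most chromophore per gram and will look best even if all three perform equally.

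Measure diclofenac by HPLC with the cinnamate peak resolved. Salt-matched blanks are a weaker alternative, since they require subtracting a background about three to four times the drug signal. Do not rank the salts from the uncorrected readings.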